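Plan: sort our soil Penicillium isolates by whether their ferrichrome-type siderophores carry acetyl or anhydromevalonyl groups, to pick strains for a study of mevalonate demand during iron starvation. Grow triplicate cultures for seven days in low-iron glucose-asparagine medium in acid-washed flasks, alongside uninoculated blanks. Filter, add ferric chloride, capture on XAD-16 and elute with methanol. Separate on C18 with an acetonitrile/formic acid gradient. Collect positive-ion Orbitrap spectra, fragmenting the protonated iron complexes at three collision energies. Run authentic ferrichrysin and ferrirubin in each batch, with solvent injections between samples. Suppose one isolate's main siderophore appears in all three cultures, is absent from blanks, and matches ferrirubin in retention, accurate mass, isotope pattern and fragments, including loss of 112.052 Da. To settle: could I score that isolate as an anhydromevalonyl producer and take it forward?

What has to be established here is the class of acyl group, which is a less demanding claim than the exact identity of the siderophore. Ferrirubin carries three anhydromevalonyl groups, whereas ferrichrysin carries three acetyl groups on the same peptide ring. They differ by about 210 Da and cannot be confused by accurate mass. The loss of 112.052 Da fits C6H8O2, as expected for elimination of an anhydromevalonyl unit.

The strongest objection is isomerism. Ferrirhodin has the same formula as ferrirubin, with cis instead of trans double bonds in its acyl groups. Its fragments could be nearly identical, and without a ferrirhodin standard, separation on this gradient is unproven. However, both compounds carry anhydromevalonyl groups derived from mevalonate. Mistaking one for the other would change the compound's name without changing the isolate's score or its suitability for the study.

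Coprogens and fusarinines also contain these groups, so the neutral loss alone would not establish a ferrichrome scaffold. Their intact masses differ, however, and the unknown matches authentic ferrirubin in precursor mass, retention and the wider fragment pattern. An unrelated acyl group of identical composition is unlikely to reproduce all of those features. Carryover from the standard could do so, but the solvent injections and clean uninoculated blanks argue against it, and trace carryover would hardly supply the main siderophore in three cultures.

Recovery on XAD-16 and ionization could favour the more hydrophobic compound over an acetylated companion. That might distort their proportions, but it could not create anhydromevalonyl groups, and neither could ferric chloride or methanol. Likewise, analysing filtrate may miss an acetylated siderophore kept inside the mycelium, without undermining the evidence for what was secreted. The size of the mevalonate demand is a matter for the subsequent study.

The isolate can be scored as an anhydromevalonyl producer and taken forward as planned. The risk of a wrong class assignment is low, and confidence is high because the most plausible remaining ambiguity leads to the same decision.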